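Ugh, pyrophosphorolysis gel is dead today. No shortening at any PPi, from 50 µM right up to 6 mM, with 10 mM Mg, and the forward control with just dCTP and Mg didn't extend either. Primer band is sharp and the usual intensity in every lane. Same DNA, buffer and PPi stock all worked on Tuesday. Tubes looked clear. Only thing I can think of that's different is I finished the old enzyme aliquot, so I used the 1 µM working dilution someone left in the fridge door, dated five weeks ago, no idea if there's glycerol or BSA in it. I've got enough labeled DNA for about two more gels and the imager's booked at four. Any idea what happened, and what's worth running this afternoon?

My bet is dead enzyme from that fridge dilution. Dilute polymerase can lose activity or stick to the tube over five weeks, especially without glycerol or BSA. The failed forward control means PPi can't be the whole explanation, and the sharp primer bands argue against nuclease. The runner-up is something left out of today's shared mix, such as enzyme or Mg.

Take a fresh aliquot from the freezer stock, dilute it on ice just before use in buffer with 0.1 mg/mL BSA and 10% glycerol, and make a new reaction mix. Start the gel setting first.

I'd run one gel with a no-enzyme lane, dCTP controls with fresh and fridge enzyme, and your PPi series with fresh enzyme under Tuesday's conditions. Add Mg as you start the reactions, since the highest PPi concentrations can precipitate on standing. If time is tight for four o'clock, keep the controls and just one PPi concentration that worked on Tuesday.

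If only the fresh enzyme extends, bin the dilution. If both do, today's mix was at fault. If neither does, save your remaining DNA until you have fresh Mg and buffer, then test a few forward reactions with a borrowed polymerase such as Klenow alongside. Extension by Klenow alone would point to your enzyme stock.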